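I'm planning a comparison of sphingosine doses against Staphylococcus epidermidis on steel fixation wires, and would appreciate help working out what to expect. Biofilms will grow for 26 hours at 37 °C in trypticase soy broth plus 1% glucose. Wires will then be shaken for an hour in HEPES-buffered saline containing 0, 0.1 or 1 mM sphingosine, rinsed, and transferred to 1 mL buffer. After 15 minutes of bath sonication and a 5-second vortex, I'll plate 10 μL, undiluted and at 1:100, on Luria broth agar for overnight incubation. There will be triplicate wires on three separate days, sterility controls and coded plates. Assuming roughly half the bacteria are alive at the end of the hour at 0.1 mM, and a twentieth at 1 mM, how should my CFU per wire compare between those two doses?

I start with 50% against 5% survival, a tenfold gap, and ask whether recovery would distort it. Sonication could finish off injured cells, but thick-walled staphylococci tolerate a cool bath well, and equal losses cancel. Even doubling the gap would require selectively losing half the high-dose survivors, which seems unlikely.

Could sphingosine keep killing after the hour? A few microlitres of 1 mM carried into 1 mL gives a few micromolar, and rinsing removes most of that. Bound lipid might add roughly a nanomole, or 1 μM. Dispersed cells are more sensitive, but that is 15 minutes at about a hundredth of the concentration that killed only half in an hour, so I expect little extra loss with prompt plating.

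For counting, each colony represents 100 CFU per wire undiluted, or 10,000 at 1:100. An illustrative control load of a million gives about 100, 50 and 5 colonies at 1:100. Ten million would crowd the control and low-dose samples, so extra tenfold dilutions would help.

I expect about ten times more CFU per wire at 0.1 mM than at 1 mM, corresponding to reductions of roughly 0.3 and 1.3 logs from untreated wires.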